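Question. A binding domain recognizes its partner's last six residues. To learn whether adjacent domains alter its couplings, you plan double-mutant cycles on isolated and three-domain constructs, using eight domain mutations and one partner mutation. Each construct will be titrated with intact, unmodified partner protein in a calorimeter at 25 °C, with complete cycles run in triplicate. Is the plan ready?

Model answer. Two constructs are being compared through a single ligand, so we should ask what that ligand represents. A coupling describes an entire complex, and one measured with an abbreviated substitute may not hold for the natural partner. With an end-labeled six-residue peptide, strong couplings apparently due to adjacent domains can vanish on extension, although affinity hardly moves.

That difficulty requires something to have been removed from the ligand or attached to it. Here the six residues are presented within the whole partner, and calorimetry needs no dye. There is no missing sequence to restore and no label to move.

The plan is ready. Calculate the couplings under one stated sign convention, subtract the isolated values from the three-domain values, and propagate the errors. Differences well beyond error support an effect of the adjacent domains in this natural complex.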